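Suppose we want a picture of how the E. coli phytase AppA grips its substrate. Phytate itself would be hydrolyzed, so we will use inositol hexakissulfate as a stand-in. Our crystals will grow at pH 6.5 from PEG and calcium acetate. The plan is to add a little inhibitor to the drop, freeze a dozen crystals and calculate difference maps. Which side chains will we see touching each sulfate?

The number that should catch your eye is 6.5. This is an acid phytase, and its sulfated inhibitor is roughly a hundred times weaker in acetate at pH 5.5 than in glycine at pH 3.0. A casual soak of these crystals gives no inhibitor density, and cocrystallization fails as well. A soak rebuilt at pH 3.0 gives the complex.

Poor binding at the higher pH is the likely explanation, although more than pH changes. The buffer differs, the acidic soak may deliver more ligand, and it leaves out calcium acetate, which could tie up the inhibitor. Whichever matters most, your best move is to grow crystals where they grow well, then transfer them to the most inhibitory pH they can stand.

Here is how. Warm a 30 mM inhibitor stock to 42 °C. Use it to make a fresh solution of 9 mM inhibitor in 0.6 M glycine pH 3.0, 20% PEG 3350 and 20% glycerol, with no calcium acetate. These amounts work, though they are not established as the best. Soak for 10 to 25 minutes at 16 °C. Then cryoprotect in 22% PEG 3350 and 30% glycerol, holding the pH, glycine and inhibitor exactly where they were.

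Next, check diffraction. Should it deteriorate, shorten the soak or lower the pH in stages. Calculate an omit map and look for the entire ligand, using the axial sulfate to orient the ring. One isolated tetrahedral peak points to free phosphate or sulfate.

With an unfamiliar enzyme and inhibitor, you would first compare IC50 at the growth and soak pH, with and without the crystallization salt, at fixed substrate and matched ionic strength. For competitive inhibition, Ki = IC50/(1 + [S]/Km), using the Km for each pH. Our pair needs no such preliminaries, so our dozen crystals go into the pH 3.0 soak.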